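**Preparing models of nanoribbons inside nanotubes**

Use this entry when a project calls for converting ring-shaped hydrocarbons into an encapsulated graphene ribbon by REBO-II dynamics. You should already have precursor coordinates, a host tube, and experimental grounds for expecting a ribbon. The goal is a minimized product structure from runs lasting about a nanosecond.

1. **Reset the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹.** The resulting 3.8 eV bond permits fusion, which default bonding blocks. Avoid much greater weakening, because uncapped edges curl into cages or tubes.

2. **Retain liberated hydrogen.** Edges need to recapture it.

3. **Pack about 33 carbons per nanometer into a flexible, periodic (18,0) host.** Supply wall–guest carbon attraction with Lennard-Jones terms (ε = 0.00284 eV, σ = 3.4 Å).

4. **Ramp at 100 K/ps to 3000 K, anneal for 1 ns, and minimize.** Use NVT, 0.1 fs steps and 0.01 ps damping. Hotter runs destabilize the host.

5. **Sweep β across 1.50–1.57 by hundredths.** Coarser spacing can miss the window.

6. **Judge hexagons, flatness and hydrogen together.** Cages also contain hexagons, so seek a mean deviation from the best-fit plane near 0.7 Å and bound H/C near 0.3. Hydrogen-rich fragments need larger β, and bare shells need smaller.

7. **Vary the packing, and resweep under new conditions.** Transferability is untested, and these tuned runs cannot establish real rates, mechanisms or product preferences.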